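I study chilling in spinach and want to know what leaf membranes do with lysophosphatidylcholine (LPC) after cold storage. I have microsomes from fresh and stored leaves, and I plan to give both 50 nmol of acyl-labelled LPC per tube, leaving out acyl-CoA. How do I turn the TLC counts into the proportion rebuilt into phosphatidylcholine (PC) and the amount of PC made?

**Best answer:** Settle the dose before the arithmetic. Adding far more LPC than the membranes contain can steer label into free fatty acid and mask PC synthesis. Storage may also change their LPC content, making 50 nmol a different excess in each sample.

For both preparations, purify the LPC by TLC, add an internal standard, methylate and quantify by gas chromatography. Call the nmol present in one assay tube E. Supply labelled LPC, A, at about E and no higher, raising its specific activity if necessary. This advice rests on sparse evidence from safflower seeds, so see whether your split moves between 0.5E and 5E.

Next, combine the counts in PC and diacylglycerol, which probably lies downstream of it, and call the sum T. If fatty acid counts are H, your proportion is T/(T + H).

For the amount, calculate S = stock counts per nmol × A/(A + E), then take T/(2S). This estimate assumes that added and native LPC mix freely. It describes your isolated membranes and does not establish flux in intact leaves.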